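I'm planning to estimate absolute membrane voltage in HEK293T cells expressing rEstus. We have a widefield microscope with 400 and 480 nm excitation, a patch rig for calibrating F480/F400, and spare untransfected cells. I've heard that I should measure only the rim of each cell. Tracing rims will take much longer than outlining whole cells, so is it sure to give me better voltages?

No. Rim measurement is workable, but it hasn't been proven better than whole-cell measurement. Its purpose is to avoid internal spots that are bright at 400 nm and dim or absent at 480 nm. Including them lowers the ratio, so cells read too depolarized against a membrane-based calibration.

Start by imaging expressing and untransfected cells identically at both wavelengths. In some expressing cells, trace the periphery, inspect it in both channels, and drop stretches with spots or poor membrane localization. Using the same pixels in each image, calculate R = (F480 − background480)/(F400 − background400). Take care over background, since F400 is weak. Then calculate R over the whole of those same cells.

If the two ratios match, either region will do, and you can save yourself the tracing. If whole-cell ratios are lower, use the rim for both your clamped calibration cells and your experiments. Mask spots found only in expressing cells, and also subtract autofluorescence if untransfected cells have equally bright ones. If you have no time for the comparison, go with the rim.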